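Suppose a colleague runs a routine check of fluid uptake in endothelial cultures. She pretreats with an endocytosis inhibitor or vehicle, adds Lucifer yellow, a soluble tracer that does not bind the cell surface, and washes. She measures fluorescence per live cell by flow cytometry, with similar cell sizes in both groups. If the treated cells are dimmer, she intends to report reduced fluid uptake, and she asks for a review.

Her reading is appropriate. Extra care is needed for cargo that attaches before entering, such as DNA nanostructures, whose surface signal on endothelial cells can fall after inhibitor pretreatment. Her tracer enters with the surrounding liquid, so it has no binding to lose. Measuring individual live cells also keeps cell number out of the comparison. She should subtract the fluorescence of tracer-free cells, divide the treated value by the vehicle value for each independent culture, and report a reproducible decrease as reduced fluid uptake.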